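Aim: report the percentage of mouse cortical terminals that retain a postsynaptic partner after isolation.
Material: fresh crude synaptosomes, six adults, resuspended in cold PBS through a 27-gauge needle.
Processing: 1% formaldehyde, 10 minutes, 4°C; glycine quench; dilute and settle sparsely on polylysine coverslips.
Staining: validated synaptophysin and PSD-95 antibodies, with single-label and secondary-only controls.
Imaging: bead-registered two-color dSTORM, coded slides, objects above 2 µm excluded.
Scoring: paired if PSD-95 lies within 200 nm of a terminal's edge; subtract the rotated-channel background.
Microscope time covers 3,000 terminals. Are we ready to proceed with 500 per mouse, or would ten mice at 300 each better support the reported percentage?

At a pairing rate near 50%, counting 500 terminals gives a sampling error of about 2.2 percentage points per mouse, and counting 300 gives 2.9. If preparations truly varied with a standard deviation of five points, the overall standard error would be about 2.2 with six mice and 1.8 with ten. That gain is modest, and neither allocation reduces a bias shared by all preparations.

The staining controls address bleed-through and nonspecific secondary binding, beads handle registration, and coding limits scorer bias. The remaining question is whether a PSD beside a terminal was its partner in the brain.

Crude synaptosomes contain free terminals, postsynaptic fragments and other membranes, and they tend to aggregate when pelleted and placed in salt solutions such as PBS. A needle disperses clumps without preventing their return. Here formaldehyde is added before dilution, so accidental contacts can be fixed permanently. Sparse settling will not separate them, and a terminal stuck to an unrelated fragment can easily measure under 2 µm and meet the 200 nm criterion. Rotating one channel estimates coincidence between independently placed objects, whereas these arrived together. The percentage could therefore be inflated with every control passing.

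The size of this risk can be measured in one pilot. Label two portions of homogenate with different non-exchanging covalent dyes, quench them, and mix equally before the synaptosome pelleting step. Process as planned, then use ordinary fluorescence imaging to count how many apparent pairs under 2 µm contain both dyes. Native partners must share a dye, while about half of the accidental pairs formed after mixing will carry both. Twice the mixed fraction, after allowing for chance overlap, estimates the artifact without using dSTORM time.

If that estimate is within the roughly two-point standard error, keep the protocol. If it is larger, resuspend in buffered isotonic sucrose, dilute before fixation, and repeat the pilot, correcting the final percentage for any residual mixing.

The main imaging should wait for this mixing test, then go ahead with six mice at 500 terminals each.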